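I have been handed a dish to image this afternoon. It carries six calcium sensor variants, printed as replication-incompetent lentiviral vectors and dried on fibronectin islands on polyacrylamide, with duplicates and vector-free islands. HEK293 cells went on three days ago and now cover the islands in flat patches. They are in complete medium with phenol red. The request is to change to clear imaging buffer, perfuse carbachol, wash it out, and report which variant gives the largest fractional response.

A hurried recording in growth medium could misrank the sensors, because background fluorescence inflates the baseline and shrinks the fractional response, especially for dim variants. So I want the buffer exchange. Is there any reason to avoid it?

Washing is a concern on these arrays at seeding. Rinsing the dried print, or rinsing just after cells attach, can put constructs on the wrong islands, possibly by moving vector or loosely held cells. But my cells went on three days ago. Transduction has already happened and the patches are established, and such arrays tolerate medium exchange and perfusion.

I will go ahead as requested. I will gently replace the medium with warm buffer, record a baseline, perfuse carbachol and wash it out. Occasional cells relocate anyway, so I will down-weight pixels whose time course disagrees with their island's. After subtracting background, I will calculate (peak − baseline)/baseline for each island and compare duplicates. I should finish today, since by day four HEK293 cells form mounds that detach easily.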